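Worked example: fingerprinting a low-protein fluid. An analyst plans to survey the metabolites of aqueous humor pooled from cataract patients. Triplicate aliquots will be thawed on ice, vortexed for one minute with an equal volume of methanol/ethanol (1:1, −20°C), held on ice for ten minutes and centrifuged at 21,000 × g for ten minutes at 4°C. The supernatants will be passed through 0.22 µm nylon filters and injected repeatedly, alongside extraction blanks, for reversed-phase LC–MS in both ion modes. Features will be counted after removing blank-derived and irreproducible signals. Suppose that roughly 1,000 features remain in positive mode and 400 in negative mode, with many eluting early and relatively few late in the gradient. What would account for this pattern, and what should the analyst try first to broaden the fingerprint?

Reversed-phase columns retain compounds by hydrophobicity, so early elution indicates polar material. Aqueous humor contains mostly salts, amino acids, organic acids, sugars and ascorbate, with little lipid or protein to carry hydrophobic compounds. A crowded start and a sparse finish are therefore expected. The positive-mode excess is also ordinary, since amines and carnitines ionize well in that mode and sodium adducts add extra features.

Could the precipitating solvent have created the pattern by losing metabolites? It would have to leave them insoluble or carry them into the pellet. Here they start in solution, and the final mixture is only 50% alcohol, which keeps dilute polar and moderately hydrophobic compounds dissolved. Protein is roughly a hundredth or less of its plasma concentration, leaving very little pellet to trap anything. Very hydrophobic lipids may be recovered poorly, but they are scarce to begin with. Changing the solvent might shift the counts somewhat, but is unlikely to alter the overall pattern.

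The larger opportunity lies near the solvent front, where poorly retained metabolites elute together with salts, suppressing ionization and leaving isomers unresolved.

The pattern thus reflects a dilute, polar fluid on a column that retains polar compounds poorly. The analyst should keep the extraction and first add a HILIC separation in both ion modes, adjusting the extract to an acetonitrile-rich injection solvent.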